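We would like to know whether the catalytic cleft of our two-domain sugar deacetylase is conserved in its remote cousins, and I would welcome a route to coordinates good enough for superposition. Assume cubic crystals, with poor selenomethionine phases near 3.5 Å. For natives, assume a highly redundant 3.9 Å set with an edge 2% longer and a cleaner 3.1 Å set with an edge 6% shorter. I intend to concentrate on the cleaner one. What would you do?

Your superpositions need the 3.1 Å model, but I would reach it through the 3.9 Å crystal. There is a cubic two-domain protein for which averaging with a close cell makes a domain recognisable, while a sharper, shrunken partner reportedly yields nothing interpretable.

Confirm that your close native is non-isomorphous and has strong outer-shell I/σ. Then average it with the selenomethionine map, using one rough mask and an assumed operator, even if its Rmerge is double. Your enzyme could differ, so repeat the protocol with the cleaner native and with none, and keep the most continuous map.

If the close partner gives that map, extract each domain's density and run separate molecular-replacement searches in the 3.1 Å crystal. A marginal top hit, around Z = 6, is worth trying when its rotation and translation put it near the confident solution. Build only if combined phases show both domains clearly.

Superimpose the finished domains on the cousins afterwards. For now, put your effort into the 3.9 Å averaging.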